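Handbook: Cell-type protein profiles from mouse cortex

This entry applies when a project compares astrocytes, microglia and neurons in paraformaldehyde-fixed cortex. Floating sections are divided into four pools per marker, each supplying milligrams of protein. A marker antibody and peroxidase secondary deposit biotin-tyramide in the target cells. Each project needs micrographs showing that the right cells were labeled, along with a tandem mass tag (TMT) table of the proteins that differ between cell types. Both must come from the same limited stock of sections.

Use the imaged pools for proteomics as well. Discarding them for fear of blocked biotin or poor extraction wastes a quarter of the tissue and widens a two-group 95% confidence interval by about 30%.

1. Biotinylate all pools alike, including controls without primary antibody to reveal background. Titrate biotin-tyramide from about 3 µM, aiming for contrast rather than darkness.
2. Quench in 3% hydrogen peroxide for an hour and wash, so that leftover peroxidase does not develop the stain.
3. Give one pool in every group avidin-biotin-peroxidase complex for 30 minutes, wash and develop with Deep Space Black. Balanced staining avoids confounding with cell type.
4. Image without permanent mounting, because you need these sections back.
5. Sonicate every pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and hold at 99 °C for an hour. Take most care here, since hot detergent probably unfolds avidin and exposes the covalently bound biotin.
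6. Clarify and equalize protein so that captures are comparable. Reduce, alkylate, dilute to 2% SDS, capture on streptavidin beads, wash and digest on the beads.
7. Give each pool a randomized TMT channel and log its staining status, so that any effect can be traced.
8. Confirm by principal component analysis and a clustered heatmap that stained pools join their own groups. Examine total signal before normalization, which can hide poor recovery.
9. Judge stained-to-unstained log ratios against those between unstained pools, which show ordinary scatter. A consistent shift beyond it calls for a staining covariate or exclusion.

Report pools from one mouse as technical replicates. The evidence for this procedure is narrow and does not rule out small changes in particular proteins. Compare stained and unstained material before adopting another chromogen, permanent mounting, gentler lysis or much less tissue.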